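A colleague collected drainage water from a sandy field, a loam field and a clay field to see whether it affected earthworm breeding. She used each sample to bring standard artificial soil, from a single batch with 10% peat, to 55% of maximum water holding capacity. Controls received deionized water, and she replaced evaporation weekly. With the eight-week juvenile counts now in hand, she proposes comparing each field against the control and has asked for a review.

Juvenile counts arise from the combined effects of what was added and the conditions the worms lived in, including how readily the soil gave up water. When vessels contain different soils, one percentage of holding capacity can conceal very different suctions, and a fine natural soil may be dry enough to curb breeding. Such comparisons call for matching suction.

In her experiment, however, only water came from the fields. All the worms lived in the same artificial mixture at the same moisture, comfortably inside the 40–60% range that suits it. The pores of the clay field have no bearing on water availability in those vessels. Her preparation was appropriate, and she can analyse the counts as proposed.

She should confirm the usual control validity criteria, treat the vessel as the replicate, and examine residuals and variances. If those are acceptable, Dunnett's test will compare each drainage sample with the control. She should report the differences with confidence intervals. A clear reduction can be attributed to that water sample, although the test cannot identify which constituent caused it.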